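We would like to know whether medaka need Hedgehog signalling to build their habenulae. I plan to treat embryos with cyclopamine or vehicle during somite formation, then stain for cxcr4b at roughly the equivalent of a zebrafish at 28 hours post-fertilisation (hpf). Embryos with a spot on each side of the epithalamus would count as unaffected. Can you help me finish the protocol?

Counting those spots could lead you to declare Hedgehog dispensable before the habenulae are ready to score. In zebrafish at 28 hpf, paired cxcr4b patches, most likely pineal projection neurons, remain in smoothened mutants, while even normal fish have at most a few habenular cells on the left. Loss is clear at 36 hpf. That pattern is known in zebrafish, so establish the timing in medaka for yourself.

1. Stain a series of untreated stages. Find when lateral habenular cxcr4b is strong and distinguishable from the pineal, and check when brn3a labels habenular neurons. The zebrafish guideposts are 36 and 48 hpf.
2. Fix treated and vehicle embryos at those two stages, matching their morphology so that drug-induced delay does not resemble loss.
3. Verify staining in other tissues, using eye cxcr4b and tectal brn3a if your untreated series shows them.
4. Grade only the habenular domains, recording partial as well as complete loss.

Base your answer on the later cxcr4b stage, and confirm it with the neuronal stain.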